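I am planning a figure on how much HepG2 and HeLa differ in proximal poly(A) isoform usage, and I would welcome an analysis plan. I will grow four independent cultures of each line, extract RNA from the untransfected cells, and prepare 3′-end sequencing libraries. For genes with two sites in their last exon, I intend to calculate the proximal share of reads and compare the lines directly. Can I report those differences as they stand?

The usual approach is to measure both lines the same way and subtract, and it has a flaw when the thing measured is a transiently transfected reporter. Such reporters make HepG2 and HeLa look more alike than they are, which is why reporter comparisons call for piggyBac integration. Your RNA comes from untransfected cells, however. No delivery step exists to narrow the gap, and endogenous RNA is the very reference against which a reporter would be checked. Your direct comparison is sound.

1. Harvest all cultures at similar density and time after feeding, since growth state can affect isoform usage. Check RNA integrity before making libraries.
2. Prepare and sequence the two lines together, or balance them across batches, so that a batch effect cannot pass for a line difference.
3. Map the reads and group nearby ends into sites, using one shared site list for both lines. If the libraries are oligo(dT)-primed, remove apparent sites caused by priming on internal A-rich stretches.
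4. Keep genes with adequate coverage in both lines. Fractions based on a handful of reads are too noisy to compare.
5. For each gene in each culture, calculate proximal fraction = proximal reads / (proximal reads + distal reads).
6. Subtract the mean HeLa fraction from the mean HepG2 fraction. A positive value means that the proximal isoform makes up more of that gene's RNA in HepG2.
7. Test the counts with a model of differential site usage that treats the four cultures as replicates, and control the false discovery rate across genes.
8. Plot the distribution of differences, with individual replicates shown for a few example genes. Describe the values as steady-state isoform usage, since RNA abundance reflects both production and decay.

Go ahead with the sequencing as designed, and report the differences you measure without adding a reporter experiment.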